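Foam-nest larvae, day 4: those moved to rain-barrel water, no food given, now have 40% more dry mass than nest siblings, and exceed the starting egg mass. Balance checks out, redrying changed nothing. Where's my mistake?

Your weighing is probably right, and the mistake is assuming that no food given means no food eaten. Rain barrels contain algae, bacteria, protozoa and detritus, which tadpoles can filter or graze once their mouths work. Larvae living on yolk alone lose organic mass, so exceeding the egg mass points to outside material. Their siblings in the foam are meanwhile using up reserves, which widens the gap.

The extra mass could come from three places, in this order of likelihood:

- They have fed, and you are weighing new tissue plus gut contents. Open a few under a dissecting microscope and look for green or brown material and feces in the vent tube, compared with the pale, yolky guts of nest siblings. If gutted carcasses are also heavier, there is real tissue gain, but it could come from food, faster yolk use or both.
- They have swallowed silt or carried debris into the weighing pan. Rinse briefly in distilled water, and ash dried samples at 500 °C for about four hours. If the excess disappears in ash-free dry mass, it was mineral.
- Your egg baseline is too low, or the larvae moved were the larger ones. Use eggs from the same nest, cleaned of foam without losing yolk, and allocate larvae at random. A low baseline alone would not explain the difference between siblings.

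Look at the guts first, since that takes minutes. To confirm, split one nest among foam, raw barrel water, barrel water filtered to 0.2 µm, and clean reconstituted water, with at least three containers per water treatment at the same temperature. Rinse larvae at transfer, and change water and containers daily to limit biofilm and remove feces. Record stage and ash-free dry mass at transfer and on day 4, and repeat with other nests if you can. Score yolk and foreign gut contents daily in a few larvae from every group, since guts can fill within two days even in water that looks clean.

A gain only in raw water confirms uptake of particles. Larvae in clean water may still become longer than those in foam, because leaving the nest can speed development, but on yolk alone they should stay below egg mass. If they don't, check their guts, then recheck the egg baseline and run blank pans. Base any claim about yolk conversion on samples taken before foreign material appears, because emptying the gut does not remove tissue built from food.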